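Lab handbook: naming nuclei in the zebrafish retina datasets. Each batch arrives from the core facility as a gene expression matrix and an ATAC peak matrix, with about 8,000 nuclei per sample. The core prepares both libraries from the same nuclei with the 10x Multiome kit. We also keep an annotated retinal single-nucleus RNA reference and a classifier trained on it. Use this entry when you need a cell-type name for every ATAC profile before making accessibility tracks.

Classify the RNA profiles as usual and copy the names by barcode.

Training on RNA labels becomes a concern when RNA and ATAC come from different cells and names must cross between them through a learned joint embedding. Adding a label classifier to that embedding seldom helps and tends to harm GLUE, so such projects start with unsupervised integration and a neighbor vote. Our two libraries come from the same nuclei. The barcode already links them, and there is no learned alignment for the classifier to disturb.

1. Load both matrices from the joint Cell Ranger ARC output. The pipeline reports the two measurements under a common barcode, whereas the raw library barcodes differ.
2. Prefix every barcode with its sample name. Barcodes recur between samples, and an unqualified match could join unrelated nuclei.
3. Filter on RNA counts, ATAC fragments and enrichment at transcription start sites, and remove likely doublets. A nucleus can yield one good library and one poor one, and a doublet can put two cell types into one track.
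4. Normalize the RNA as the reference was normalized, then run the existing classifier. It was trained on RNA and is being applied to RNA, which is its intended use.
5. Inspect marker expression for each predicted type, and leave doubtful groups unassigned. The classifier can only offer names it has seen, so a population missing from the reference may receive a wrong one.
6. Join the accepted names to the ATAC profiles by sample and barcode. Confirm that each retained profile has exactly one match, because missing or repeated matches usually indicate a bookkeeping error.
7. Pool fragments by type, normalize for depth and draw the tracks. Look at accessibility near known markers as a last check for mixed-up files.

No cross-modality integration is needed for this job.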